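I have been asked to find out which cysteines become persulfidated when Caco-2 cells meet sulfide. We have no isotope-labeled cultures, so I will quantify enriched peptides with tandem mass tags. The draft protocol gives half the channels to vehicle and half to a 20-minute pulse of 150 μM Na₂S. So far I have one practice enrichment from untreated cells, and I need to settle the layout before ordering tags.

Switching to reporter ions changes nothing in the dish. Sulfide cannot directly modify reduced thiols, and a pulse this short may leave almost every site unchanged, even where polysulfide or hours of GYY4137 would lift most of them. With the draft layout, I could not tell that outcome from a failed enrichment.

So I will pilot three arms in our Caco-2 cells: vehicle, fresh Na₂S, and 200 μM Na₂S₄ for 30 minutes, with four replicates each. I will scale channels using non-cysteine peptides from unenriched input, because equalizing the enriched channels would cancel a broad rise.

If only Na₂S₄ shifts, I will report no detectable induction by this pulse and explore other doses and times. If neither shifts, I need to examine reagents, capture, and scaling.

I should not prejudge the answer, since labs disagree. Sulfide salts can clearly raise total persulfidation in some cells over 1 to 24 hours, and the reason for the difference is untested. I will treat spare dishes identically and check their total signal on a tag-switch gel.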